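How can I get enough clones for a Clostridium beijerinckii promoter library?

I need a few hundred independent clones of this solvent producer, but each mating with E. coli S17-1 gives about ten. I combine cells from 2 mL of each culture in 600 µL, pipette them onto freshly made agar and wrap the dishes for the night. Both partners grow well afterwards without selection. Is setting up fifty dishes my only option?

Spread many more cells in about 100 µL on agar that has dried for days, and let the mixture dry completely. Your donor uses RK2 machinery, which transfers poorly in liquid. Absorbent agar probably packs the partners together, whereas fifty wet dishes would repeat the same inefficient mating.

Prepare rich, nonselective 1.5% agar and either age it for two weeks or leave it inverted and unsealed at 37 °C for one to two days. Equilibrate it anaerobically. Start with 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5, since transfer is rare. Wash the donor in anaerobic medium, merge the pellets in that small volume and spread. Incubate unwrapped and anaerobically at 37 °C for 12–20 hours, then collect the cells for selection.

This advice rests on limited experience with C. ljungdahlii, and your gain may differ. Before committing the library, put equal cell numbers on fresh and dried plates at both volumes, in triplicate, and calculate transconjugants per recipient. That will tell you how many dishes you need.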